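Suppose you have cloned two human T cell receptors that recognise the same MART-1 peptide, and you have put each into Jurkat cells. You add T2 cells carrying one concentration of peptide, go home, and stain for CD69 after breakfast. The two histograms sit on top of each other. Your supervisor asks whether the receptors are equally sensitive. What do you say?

Say that you can't tell yet. CD69 builds up towards a ceiling, and a whole night gives a weak receptor time to get there too. A tenfold difference in sensitivity could be hiding under those histograms. So run it again, stop both cocultures at four hours, and compare brightness as well as the percentage positive. That very same dose may now separate them. Four hours rests on little evidence, mind you, so use a time course to check that your better responder is still climbing. If they still match, look earlier.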